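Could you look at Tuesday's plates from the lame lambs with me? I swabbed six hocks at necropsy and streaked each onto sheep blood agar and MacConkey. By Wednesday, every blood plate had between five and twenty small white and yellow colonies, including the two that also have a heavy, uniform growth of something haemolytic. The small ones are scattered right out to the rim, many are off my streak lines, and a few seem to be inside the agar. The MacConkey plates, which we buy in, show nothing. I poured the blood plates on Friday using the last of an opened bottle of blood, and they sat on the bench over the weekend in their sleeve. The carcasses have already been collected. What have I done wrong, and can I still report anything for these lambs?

Your blood plates were almost certainly contaminated at pouring, most likely from the opened blood, since colonies inside the agar can't have come from your swabs. A contaminated flask or poor sterilisation of the base is less likely. The clean MacConkey doesn't clear the blood plates, as it suppresses most Gram-positives.

To confirm, incubate unused plates from that batch for 48 hours, and culture any remaining blood on a bought plate. Discard the batch and use fresh blood, aliquoted aseptically. In future, refrigerate plates and incubate a few from each pour before use. If contamination persists, pour some base alone and check the autoclave.

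The two heavy haemolytic growths are probably real, provided they follow your streaks. Subculture them today onto bought blood agar, then Gram stain and identify them, with Streptococcus dysgalactiae the first suspect. Report them with a note about the medium.

For the other four, replate any retained swabs or joint fluid, add an enrichment broth, and incubate in CO2 for at least 48 hours. Check the original streak lines again too, as Erysipelothrix and Trueperella start as pinpoints. PCR on retained material is the fallback. If nothing was kept, report "no significant growth recognised; medium contaminated, infection not excluded", and ask for joint fluid from the next untreated lame lamb.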